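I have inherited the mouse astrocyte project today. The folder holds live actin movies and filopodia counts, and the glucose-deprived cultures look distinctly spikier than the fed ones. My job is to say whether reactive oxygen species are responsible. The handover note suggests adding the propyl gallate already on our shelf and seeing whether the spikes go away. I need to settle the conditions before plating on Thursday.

Persistent spikes wouldn't rule oxidants out. Starved U2OS cells make even more filopodia with 20 µM propyl gallate, likely because its dismutase-like activity turns superoxide into the real messenger, extracellular H₂O₂. That evidence covers only one line, so I'll check astrocytes directly.

My priority is deprivation with and without catalase, initially 60 µg/mL. I'll also titrate H₂O₂ on fed cultures, staying below toxicity, and verify that my catalase neutralizes it. If removal prevents spikes and addition produces them, peroxide is implicated. Any propyl gallate boost should then disappear when I include catalase.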